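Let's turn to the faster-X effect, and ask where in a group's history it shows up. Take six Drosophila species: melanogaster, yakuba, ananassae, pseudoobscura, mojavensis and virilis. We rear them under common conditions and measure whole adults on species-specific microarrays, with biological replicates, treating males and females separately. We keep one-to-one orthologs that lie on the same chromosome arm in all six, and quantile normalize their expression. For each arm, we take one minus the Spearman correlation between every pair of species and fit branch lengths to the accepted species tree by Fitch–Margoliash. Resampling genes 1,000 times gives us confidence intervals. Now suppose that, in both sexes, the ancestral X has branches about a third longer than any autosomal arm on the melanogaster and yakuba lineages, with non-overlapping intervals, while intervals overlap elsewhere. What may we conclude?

We notice first that one minus a correlation is not a count of evolutionary changes. It includes measurement error, it can level off between distant species, and it need not add up neatly along a tree. Since Fitch–Margoliash will return branch lengths for any distances we supply, we should ask whether the longer X branches could be a product of the fitting.

For that to happen, the method would have to distort the X differently from every autosomal arm. Yet all arms are measured in the same samples, normalized together and fitted to the same topology, which we know independently and are not asking expression to recover. Moreover, melanogaster and yakuba are each other's closest relatives in this set. Their two branches together are largely fixed by the distance measured directly between them, so the excess essentially tells us that X-linked expression is less well correlated between these species than autosomal expression is. That comparison depends little on how well the rest of the tree fits, and it lies where saturation is least important. Keeping only genes that remain on the same arm removes the complication of relocation, while the bootstrap intervals make a chance sample of genes an unlikely explanation.

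Saturation matters more on the long, deep branches, where it could compress a real difference. Overlapping intervals there mean that we have not detected an excess, and do not establish that the rates were equal.

We may conclude that expression has diverged faster on the X than on the autosomes along the melanogaster and yakuba lineages, by about a third on this measure and in both sexes. The faster-X effect shows up clearly in this part of the group's history, with no clear signal on the remaining branches.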